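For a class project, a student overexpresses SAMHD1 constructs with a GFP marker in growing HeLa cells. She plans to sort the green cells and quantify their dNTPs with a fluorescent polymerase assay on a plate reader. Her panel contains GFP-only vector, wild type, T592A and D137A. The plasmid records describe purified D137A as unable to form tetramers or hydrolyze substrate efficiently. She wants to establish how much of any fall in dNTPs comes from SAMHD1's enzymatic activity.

**Question 1. What should she predict, and what is missing from her panel?**

She should first ask whether each substitution affects catalysis or regulation. Both of hers are regulatory. T592A should give pools close to wild type. D137A is tempting to place at the vector level, but this allosteric mutant keeps its catalytic machinery and can partly deplete dNTPs in overexpressing cells. She should predict an intermediate pool of uncertain size.

Her panel therefore lacks a hydrolase-dead protein. Above all, she needs a catalytic-site mutant such as D207N, expressed at the same level as the others. Using D137A for that job could make real hydrolysis look like a nonenzymatic effect.

**Question 2. How should she quantify and validate the readings?**

For every dNTP, she divides the mutant's drop by the wild-type drop:

R = (vector − mutant) / (vector − wild type).

A mutant that leaves the pool untouched scores zero, while one that equals wild type scores one. She should compare each mutant with both references and estimate uncertainty from separate transfections, rather than replicate wells. D207N should score about zero, and LC-MS/MS should reproduce the ranking. These checks matter because the evidence is limited and laboratories do not all see the same pattern.

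**Question 3. If D137A scores above zero, what follows?**

It retains some ability to deplete the pool under these conditions. The score does not give its catalytic rate, because pools also reflect supply and demand. To explore the unproven causes, she can bring expression down toward the natural level, which tests abundance, and use knockout cells, which tests help from HeLa's own SAMHD1. She must measure functions such as LINE-1 restriction directly, since they need not track depletion. Her result would not settle what happens at endogenous expression, in nondividing cells or with another enzyme.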